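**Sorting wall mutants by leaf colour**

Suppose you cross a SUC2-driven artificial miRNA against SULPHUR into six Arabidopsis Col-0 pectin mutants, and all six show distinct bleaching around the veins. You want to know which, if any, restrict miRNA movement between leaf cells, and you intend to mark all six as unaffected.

Distinct vein bleaching can coexist with a substantial movement defect. In *pmr5* and *pmr6*, it diminishes but stays clear, so its presence cannot rule out your six.

Express the miRNA from the epidermal ATML1 promoter, cross that one insertion into each mutant and look for partial regreening of the blade. Compare chlorotic area divided by rosette area with the reporter parent's value. If a greener line contains less miRNA, calculate its mesophyll/epidermis miRNA ratio before rejecting it. A value below the parent's supports impaired movement, so keep that line.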